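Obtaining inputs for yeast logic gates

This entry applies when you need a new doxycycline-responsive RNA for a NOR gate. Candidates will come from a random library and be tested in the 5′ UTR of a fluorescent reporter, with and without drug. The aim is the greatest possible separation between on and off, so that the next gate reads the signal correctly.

1. Start with Capture-SELEX, because it yields switches most often.
2. Compare bead loading of equal labelled amounts of a dependable docker and a known aptamer with a self-paired docking sequence, in separate tubes. Capture misses a rare, strong yeast switch in at least one doxycycline library, probably through poor docking.
3. Screen any late column pools clone by clone, because inactive-looking averages can conceal such switches.
4. If the folded aptamer loads much worse, try column SELEX alongside, since it requires no docking. Otherwise, give the extra effort to capture.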